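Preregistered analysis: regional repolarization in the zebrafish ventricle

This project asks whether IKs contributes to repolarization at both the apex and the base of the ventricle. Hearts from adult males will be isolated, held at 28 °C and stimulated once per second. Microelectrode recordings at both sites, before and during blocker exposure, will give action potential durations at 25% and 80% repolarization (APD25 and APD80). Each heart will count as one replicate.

The test blocker will be chromanol 293B. We will not infer IKs from JNJ303, since 10 µM extends the zebrafish action potential despite negligible block of expressed zebrafish Kv7.1/KCNE1.

Hearts will spend 30 minutes in 10 µM E4031 to remove IKr before the reference recording. They will then receive 100 µM chromanol on top of E4031, with measurements at 10, 20 and 30 minutes. Parallel groups will receive one drug or the other.

Three criteria will be assessed for each site. Chromanol's percentage APD80 increase must be greater with E4031 than without it at matched times, allowing for drift in E4031-only hearts. The added time must lie chiefly in APD80 minus APD25. The concentration used must also inhibit zebrafish channels in voltage-clamped oocytes.

A roughly twofold enhancement is expected, but its statistical footing is weak, so it cannot settle the question alone. An unresponsive site will not be declared free of IKs. We will credit IKs at sites meeting all three criteria and give only the duration changes for the rest.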